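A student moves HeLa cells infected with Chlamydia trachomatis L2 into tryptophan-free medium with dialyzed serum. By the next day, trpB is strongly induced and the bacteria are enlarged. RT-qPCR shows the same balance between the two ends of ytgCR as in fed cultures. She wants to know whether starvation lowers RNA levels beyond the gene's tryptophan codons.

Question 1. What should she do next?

Answer. Repeat with 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours after infection, alongside fed and tryptophan-free vehicle controls.

Question 2. Why is her evidence of starvation insufficient?

Answer. Withdrawal can induce trpRBA and persistence without causing polarity, the loss of downstream RNA. Polarity probably requires deeper depletion of charged tRNA, although evidence is limited.

Question 3. What would make a negative result informative?

Answer. A known polarity response, such as ytgD:ytgA falling relative to controls, must appear in the same indolmycin samples. For now, she can report only that medium-only limitation produced no detectable polarity.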